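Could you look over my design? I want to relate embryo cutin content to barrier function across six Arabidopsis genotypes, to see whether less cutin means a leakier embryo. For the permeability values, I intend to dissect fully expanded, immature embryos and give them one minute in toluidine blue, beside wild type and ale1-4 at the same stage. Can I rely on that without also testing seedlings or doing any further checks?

Yes, that is the right measurement, and it needs no seedling confirmation. Seedlings could distort your relationship, since a cutin-biosynthesis mutant can leak after germination despite near-normal embryo staining.

Do confirm stages by eye, because wild-type uptake declines from mid torpedo onward. Wild type must exclude dye and ale1-4 must stain before you score about 30 uninjured embryos per genotype. A minute might miss a mild defect, so give fresh embryos of pale mutants a longer soak beside wild type. Then plot cutin content against embryo scores obtained with equal staining times.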